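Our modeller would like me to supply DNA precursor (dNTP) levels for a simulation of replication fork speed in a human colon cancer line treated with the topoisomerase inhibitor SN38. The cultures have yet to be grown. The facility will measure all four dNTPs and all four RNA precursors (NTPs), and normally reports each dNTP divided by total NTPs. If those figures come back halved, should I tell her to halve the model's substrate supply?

The NTP denominator is what catches my eye. SN38 can double or triple major NTPs per cell in human cancer lines. Should ours respond that way, I'd be building a nonexistent shortage into her model.

Raw yields are no refuge. With hydroxyurea, *Sulfolobus solfataricus* shows lower yields and viability but higher dATP, dGTP and dTTP relative to NTPs. Nor can I borrow published values, since labs differ and so do the dNTPs that rise.

I'll request absolute amounts, use the mildest dose that slows replication, and record dye-excluding cell counts, cell size and DNA content. The facility's ratios are usable if summed NTPs per intact cell stay put. Otherwise, I'll divide each dNTP by intact cells.

The modeller asks, "How much can we trust that correction, and what if it doesn't work?"

It removes distortion from changing NTPs, but still gives a population average, which cell size and cell cycle shifts can move. If those differ, I'd first try an earlier harvest, though I haven't validated that here. We'll reduce the modelled supply only for dNTPs that fall per intact cell in comparable populations.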